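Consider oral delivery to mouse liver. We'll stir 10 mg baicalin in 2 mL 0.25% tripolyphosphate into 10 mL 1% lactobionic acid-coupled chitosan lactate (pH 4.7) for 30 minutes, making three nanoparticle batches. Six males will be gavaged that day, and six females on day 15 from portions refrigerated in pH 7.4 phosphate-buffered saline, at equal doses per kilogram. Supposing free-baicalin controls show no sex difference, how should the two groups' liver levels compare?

We would expect similar levels only if the particles survived storage unchanged, which is unlikely. They are held together by protonated chitosan amines, whose pKa is roughly 6.5. At pH 7.4 most of that charge disappears, while salt and phosphate weaken the tripolyphosphate crosslinks. Over two weeks, even refrigerated, we should expect aggregation and baicalin leakage. Only the females receive this aged material, and our free-drug controls cannot reveal its deterioration, so we should instead dose both sexes together with fresh particles. As planned, the females will probably have lower liver levels, closer to those from free baicalin, and we could not attribute that gap to sex.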